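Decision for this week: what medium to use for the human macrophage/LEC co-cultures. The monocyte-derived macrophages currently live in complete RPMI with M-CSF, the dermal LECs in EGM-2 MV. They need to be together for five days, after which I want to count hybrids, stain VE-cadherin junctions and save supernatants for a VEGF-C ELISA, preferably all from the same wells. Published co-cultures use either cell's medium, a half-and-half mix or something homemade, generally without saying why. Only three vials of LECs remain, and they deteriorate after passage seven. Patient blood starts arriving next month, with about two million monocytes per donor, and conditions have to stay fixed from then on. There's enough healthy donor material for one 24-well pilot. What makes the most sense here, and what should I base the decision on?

I'd default to EGM-2 MV plus your usual M-CSF, but test a serum-free option before committing. LECs are the fussier partner and usually deteriorate in RPMI, whereas macrophages generally tolerate endothelial medium. The catches are hydrocortisone, which alters macrophage phenotype, and serum, which may leave you few hybrids. Rodent macrophages and LECs fuse far more without serum, though human cells may differ or not tolerate five days of starvation.

Use the pilot to compare complete EGM-2 MV, the same without hydrocortisone, a 1:1 mix with RPMI, and serum-free low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA, all with equal M-CSF. Let cells attach overnight in serum, then wash three times and switch. Give each medium six wells: three co-cultures, one of each monoculture and one cell-free ELISA blank. Decide in this order:

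1. LECs alone must retain continuous VE-cadherin junctions on day five.
2. Macrophages must remain attached in good numbers.
3. VEGF-C spiked into the medium should give 80 to 120% recovery with a low blank. The kit's VEGF is VEGF-A, but serum can contribute background.
4. Hybrids must be countable, though one donor reveals only large differences. Look for multiple intact nuclei, since engulfed LECs mimic fusion.

If several pass, choose the hydrocortisone-free EGM-2 MV. If only serum-free medium yields hybrids but junctions suffer, count hybrids in separate wells. Feed on day three, collect and spin supernatants on day five, freeze them at -80°C, then fix the same wells for junctions and hybrids.

Expand one LEC vial now and bank aliquots so every patient gets the same passage, ideally five or six. Reserve single lots of serum, supplements and M-CSF, and pilot at numbers patients can supply, around 50,000 macrophages per well.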